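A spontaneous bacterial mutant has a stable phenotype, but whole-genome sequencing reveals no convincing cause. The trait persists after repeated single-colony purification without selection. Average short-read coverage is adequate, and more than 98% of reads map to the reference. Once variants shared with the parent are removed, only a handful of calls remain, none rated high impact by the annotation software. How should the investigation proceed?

The likeliest cause is a mutation already in the data that was either underrated or never called. Impact ratings mostly flag broken coding sequences, and 98% mapping says little about insertions or rearrangements. I'd work in this order, since the first three steps need little bench work.

1. Reconsider every remaining call. Missense changes often cause phenotypes despite a moderate rating, and promoter, ribosome binding site, small RNA and synonymous changes can too. Check the neighbouring genes, and review calls lost during filtering or parental subtraction.

2. Look for structural changes, especially insertion sequence movements, which ordinary SNP callers miss. Run mutant and parent through breseq and inspect unassigned junctions and missing coverage. An insertion can be reported as only its target-site duplication, so an apparently harmless 9 bp duplication may hide an element interrupting the gene. Check clipped reads at such calls for element ends. Plot the two strains' depth ratio to reveal amplifications and deletions, and confirm candidates by PCR.

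3. Examine what maps poorly. Check homopolymers, tandem repeats and multicopy genes such as rRNA, where a real change may appear in only a fraction of reads. Assemble both strains de novo to compare plasmids, prophages and other DNA absent from the reference.

4. If nothing emerges, get long reads for both strains at about 50-fold coverage to resolve inversions, phase switches and rearrangements between repeats. Extract DNA from a culture whose phenotype you have just confirmed, which also covers a sample swap or reversion the first time.

5. Test candidates by restoring the parental allele in the mutant and introducing the mutant allele into the parent. Plasmid complementation is quicker when you suspect loss of function.

Meanwhile, if the phenotype can be selected, isolate and sequence five to ten more mutants from separate cultures. Repeated hits in one gene or pathway are often the fastest route to the answer.

If there is still no candidate, map the trait by transduction or transformation, or use RNA sequencing to identify the affected pathway. Heritable methylation or a self-sustaining regulatory state comes last, and would be suggested by switching back far more often than mutation could explain.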